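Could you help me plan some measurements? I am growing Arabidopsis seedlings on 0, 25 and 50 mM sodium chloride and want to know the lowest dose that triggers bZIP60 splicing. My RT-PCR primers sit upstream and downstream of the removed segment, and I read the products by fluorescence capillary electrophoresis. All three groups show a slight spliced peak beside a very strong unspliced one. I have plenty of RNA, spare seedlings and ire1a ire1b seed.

Your first job is to learn how much of that slight peak appears without any splicing. PCR can create it from unspliced bZIP60, probably at the double hairpin, so simply integrating it could make every dose look positive.

1. Extract genomic DNA from your spare seedlings. It carries the same target but has no spliced copies, making it the control that matters most. Water and no-RT reactions cannot replace it. Adjust its concentration until its unspliced signal resembles your cDNA's, comparing them at dilutions that do not saturate.

2. Amplify several genomic replicates with every batch, keeping primers, polymerase and cycling identical, and load everything together. Add double mutant cDNA, which also controls for reverse transcription, and cDNA from DTT-treated wild type.

3. Run a template dilution series and look for conditions where both peak areas track input. With such a strong unspliced signal there may be none, and any percentage would then be too high.

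4. In that event, transcribe spliced RNA in vitro and dilute it, starting with about 1 to 1,000 copies. Handle these standards like your samples and fit the linear part of area against copies. Calculate copies per microgram as N × D / m − B. N is the interpolated count, D is the cDNA dilution factor, m is the RNA input in micrograms, and B is the genomic background expressed on that scale.

5. If both peaks do prove linear, calculate f = S / (S + U) from the spliced and unspliced molar signals, and obtain b likewise from genomic DNA. Split any third, slower peak equally between the forms, as it is probably heteroduplex. Report 100 × (f − b) / (1 − b).

6. Place your cutoff three standard deviations above the mean background. Check that the mutant corrects to roughly zero and that DTT is clearly positive.

Your answer is the lowest dose that clears this cutoff and also exceeds the salt-free group. Doses below the cutoff may still cause splicing too weak to detect.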